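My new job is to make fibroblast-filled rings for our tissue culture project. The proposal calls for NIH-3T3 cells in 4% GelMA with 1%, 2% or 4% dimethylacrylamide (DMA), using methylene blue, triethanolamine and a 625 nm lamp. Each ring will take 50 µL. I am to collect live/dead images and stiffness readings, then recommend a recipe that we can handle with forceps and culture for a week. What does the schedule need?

A live fraction from one of these rings records everything the cells have met since entering the ink. They sit in toxic DMA while I pipette, during illumination and afterwards, because a short cure sets the gel with most of the monomer unreacted. My counts will therefore reflect temperature and delay as well as recipe.

If I simply cured on the bench, I should expect about a third to survive at 4% DMA, and only about half even at 1%. Curing at 4 °C roughly doubles day-two viability at 4%, perhaps because cold cells take up less DMA. So the lamp goes into the cold room.

First I'll cure a cell-free ring of each recipe there and leave it at 37 °C for an hour. Cold GelMA sets by itself while the chemical cure runs more slowly, so I need to know that the rings are really crosslinked.

On casting day, I'll chill moulds and medium in advance. I'll add cells to one ink at a time, fill the moulds and immediately illuminate for about ten minutes at 4 °C. Lining up all three tubes on ice is tempting, but cells waiting in 4% DMA are harmed even there.

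Each ring then gets ten minutes in 3 mL of medium at 4 °C before warming in fresh medium. It isn't established that washing cold adds anything, but it costs me almost nothing.

I'll use one chilling time throughout and measure stiffness on both cold-cured rings and bench-cured controls. The 4% DMA recipe should finish about equally stiff either way, though chilling does stiffen 7–15% GelMA with other initiators.

Staining on casting day would miss delayed deaths, so I'll book the microscope for days one and seven. At 2% DMA, I expect a dip to around two-thirds, then recovery. I'll recommend the lowest DMA level whose cold-cured rings lift intact with forceps.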